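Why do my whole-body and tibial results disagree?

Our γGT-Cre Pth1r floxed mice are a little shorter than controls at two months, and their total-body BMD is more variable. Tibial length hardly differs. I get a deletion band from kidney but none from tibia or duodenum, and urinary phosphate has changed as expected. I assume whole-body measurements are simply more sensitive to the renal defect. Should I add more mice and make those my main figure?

Find out what is happening in their backs before adding mice. A short body with nearly normal legs points toward the spine, where γGT-Cre can recombine despite a negative tibia. Pth1r also acts in cartilage and bone, so local loss could matter. A larger sample would not separate that from a renal effect.

Repeat your deletion PCR on lumbosacral vertebrae, cord and tail vertebrae from several mutants, using ear to screen for germline loss. Note any tail curling in newborns, and radiograph mutants and controls, even those that look straight. Count fused and wedged vertebrae by genotype. Such defects can shift projected BMD either way, which might explain your scatter.

If the spine gives a band, present limb data separately and treat body length and total BMD as possibly confounded. Tibial changes supported by minerals and hormones would make a stronger renal case, ideally confirmed with an adult-induced tubule driver. Evidence for this spinal activity is thin and the cell types are unknown, so use a reporter to see whether it reaches cells expressing Pth1r.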